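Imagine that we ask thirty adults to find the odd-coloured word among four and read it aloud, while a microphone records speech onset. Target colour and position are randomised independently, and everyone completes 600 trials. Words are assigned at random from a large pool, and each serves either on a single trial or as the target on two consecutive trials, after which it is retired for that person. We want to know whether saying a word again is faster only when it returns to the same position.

Before choosing an analysis, ask which earlier trials could have contained the current response. With two response keys, the answer is about half of them. That is when comparing neighbouring trials can exaggerate position specificity: the latest response may help only at its own position, while matches from two or more trials back help elsewhere. The evidence for that pattern is slim, but in such a task you would check several lags and compare graded transfer with complete transfer and with none.

Now consider how our words are retired. If the current word has been spoken before in this session, it was spoken on the trial immediately before. There are no older matches. A predictor for response repetition at lag two, or lag eight, would have the same value in every row. The standard analysis therefore covers every repetition we have.

First, with the sequence still intact, label each trial by whether its word, target position and target colour repeat those of its predecessor.

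Second, remove block openings, naming errors, trials following errors and microphone failures, using rules set beforehand.

Third, fit a mixed regression of speech onset time on word repetition, position repetition, their interaction and colour repetition. Let the effects vary by speaker, and include a random intercept for word.

Fourth, calculate new-word time minus repeated-word time separately for the same position and for different positions. Plot both with confidence intervals. The interaction tells you whether moving the word changes the benefit.

Finally, compare the different-position interval with the smallest saving you decided in advance would matter. An interval above zero shows transfer. An upper limit below your threshold, alongside a clear same-position benefit, supports practical specificity. An interval spanning both zero and the threshold leaves the matter open. Describe the result as word repetition, since seeing the word and saying it repeat together.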